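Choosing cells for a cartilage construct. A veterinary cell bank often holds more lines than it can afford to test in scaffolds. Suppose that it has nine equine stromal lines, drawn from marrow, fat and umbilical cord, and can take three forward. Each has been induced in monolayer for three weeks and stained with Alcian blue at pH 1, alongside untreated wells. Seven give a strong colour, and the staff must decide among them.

The decision should be made at the microscope, before any dye is extracted. Cartilage requires matrix outside cells, yet some lines turn deep blue while depositing almost none. Their colour is intracellular, and they tend to do badly in scaffolds. Intensity, stained area and absorbance per cell all conceal this difference.

Code the wells and view them with 10× and 20× objectives, using phase contrast to find cell outlines and brightfield to locate the dye. Label fields as unstained, intracellular, extracellular or mixed. Colour that stops at the cell border earns nothing, while colour spreading between and beyond cells counts. A dark clump remains unresolved unless matrix shows at its rim.

For each line, subtract the proportion of control fields with matrix from the proportion of induced fields with matrix. Choose the highest reproducible values, regarding differences within replicate variation as ties.

This reading can flag false positives, but has not been shown to rank lines from one tissue. Verify the choice with safranin O and type II collagen protein after 28 days in scaffolds.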